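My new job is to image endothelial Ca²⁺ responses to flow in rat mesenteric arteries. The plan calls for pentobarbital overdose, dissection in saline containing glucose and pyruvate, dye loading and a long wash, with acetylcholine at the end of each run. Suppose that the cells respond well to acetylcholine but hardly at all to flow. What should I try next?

Before turning up the pump, I should list what I am taking on trust from a label. Things sold under one name needn't have the same contents, and a check that they all pass won't separate them. Some powders sold as the seaweed polysaccharide fucoidan contain none that is detectable, yet give a plausible molecular weight, so fucoidan gets credited with whatever they do.

The euthanasia solution is on my list, since it reaches the endothelium before I do. I could end up blaming the vessel for a silence caused by the bottle. In rat carotids, Pentoject all but removes the flow response, through every wash, and leaves the acetylcholine test looking healthy. The same pentobarbital dose as Euthatal doesn't. Whether mesenteric arteries suffer likewise isn't established. Nor would chemical analysis settle it, as it does for fucoidan, because the responsible difference is unproven.

So I would verify perfusion, look up the brand and batch, and compare a few rats given that product with a few killed by rising CO₂. I'd score flow and 100 nM acetylcholine separately. If the product is at fault, flow responses should appear after CO₂, which I would then keep as our default.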